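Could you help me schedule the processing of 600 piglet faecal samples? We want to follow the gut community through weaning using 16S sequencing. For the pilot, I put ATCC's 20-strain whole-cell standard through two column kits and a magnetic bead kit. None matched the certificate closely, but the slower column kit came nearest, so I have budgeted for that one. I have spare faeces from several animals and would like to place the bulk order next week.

Hold the order until you have checked that ranking. This standard can return around a third of its reads as Bacillus, against a nominal 6%, with otherwise sound methods. Your winner may simply recover Bacillus least efficiently.

First, buy another supplier's whole-cell mock, preferably a gut-like one. Run both through each kit in duplicate, with blanks and unpooled, split faeces from at least three piglets. Add matching DNA standards to reveal errors downstream of extraction.

Second, multiply each cell fraction by its 16S copy number and divide by the total. Compare observed genus shares with these targets using ratios and Bray-Curtis dissimilarity.

Third, decide which mock is interpretable. If all kits severely distort ATCC in the same direction yet get the other within about threefold, document ATCC and leave it out of the scoring. Its behaviour is poorly understood and may vary, which a fresh lot would help check.

Finally, choose on the usable mock, blank cleanliness and throughput. Begin the weaning series once kit differences within a piglet prove much smaller than differences between piglets.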